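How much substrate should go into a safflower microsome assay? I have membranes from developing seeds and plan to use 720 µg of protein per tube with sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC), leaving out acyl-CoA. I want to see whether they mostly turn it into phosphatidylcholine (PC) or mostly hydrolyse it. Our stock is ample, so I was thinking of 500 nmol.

Use about 8 nmol, and measure the membranes' own LPC to check that this is a similar amount. At that level PC is the main product, though some hydrolysis continues. A large excess can give mainly free fatty acid and hide transacylation. Evidence for that is thin, so compare 8, 80 and 500 nmol at fixed protein with a heated blank, stopping before substrate runs out.

Count diacylglycerol too, as it probably derives from new PC, and report totals with and without it. If the split changes with dose, say so and work near 8 nmol.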